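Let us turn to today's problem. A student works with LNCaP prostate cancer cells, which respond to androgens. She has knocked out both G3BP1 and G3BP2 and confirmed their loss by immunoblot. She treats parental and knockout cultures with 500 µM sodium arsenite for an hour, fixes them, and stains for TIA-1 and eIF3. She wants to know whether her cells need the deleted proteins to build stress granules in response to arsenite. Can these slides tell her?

Strong stress can override a factor that merely helps granules assemble, but it cannot replace one that assembly requires. So ask which kind of factor has been removed.

Had she depleted the androgen receptor, I would send her back to the bench. Losing that receptor only delays assembly, and the delay disappears above about 100 µM arsenite. She would need enzalutamide pretreatment, a dose near 20 µM that induces nothing alone, and samples at 30 and 60 minutes, before the depleted cells catch up.

But look at what she deleted. G3BP1 and G3BP2 are the core nucleators of arsenite-induced granules, and with both gone, neither can cover for the other. The conventional dose suits her question, and she needs no antagonist.

She should therefore score the slides she has. She codes them, divides the number of cells with foci containing both markers by the total counted, and compares the lines across independent repeats, with untreated cells as background. If parental cells form granules and knockouts do not, she can conclude that the proteins are required.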